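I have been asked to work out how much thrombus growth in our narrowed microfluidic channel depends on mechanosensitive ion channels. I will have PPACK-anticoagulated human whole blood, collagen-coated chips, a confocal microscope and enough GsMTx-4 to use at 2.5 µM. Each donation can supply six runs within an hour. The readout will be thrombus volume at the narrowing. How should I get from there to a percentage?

Most people would worry about variation between donors, but six runs per donation let me make every comparison within one person.

What bothers me more is that the percentage would come from whatever one drug takes away. If a drug also touches another process feeding the readout, the difference holds both effects. Microscopists meet this when they block breakdown to count a cell's recycling vesicles: long exposure alters the spot count even in mutants that cannot make those vesicles, possibly through other actions of the drug.

My second process is P2X1, the platelet's ATP-gated channel. GsMTx-4 at 2.5 µM reduces its calcium responses by about 40%, and enzymes in whole blood keep it working by clearing ATP. It helps thrombi grow on collagen, so I suspect a vehicle comparison would flatter the mechanosensitive channels. I don't know how much it matters at a narrowing.

I'll therefore switch it off first. In washed platelets with calcium and 0.32 U/mL apyrase, I'll confirm that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP. Then I'll run four solvent-matched arms: vehicle, GsMTx-4, NF449 (N) and both drugs (NG). NF449 against vehicle should show whether P2X1 matters in this chip. My number for each donor will be 100 × (1 − NG/N), labelled as the percentage sensitive to GsMTx-4 with P2X1 blocked.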